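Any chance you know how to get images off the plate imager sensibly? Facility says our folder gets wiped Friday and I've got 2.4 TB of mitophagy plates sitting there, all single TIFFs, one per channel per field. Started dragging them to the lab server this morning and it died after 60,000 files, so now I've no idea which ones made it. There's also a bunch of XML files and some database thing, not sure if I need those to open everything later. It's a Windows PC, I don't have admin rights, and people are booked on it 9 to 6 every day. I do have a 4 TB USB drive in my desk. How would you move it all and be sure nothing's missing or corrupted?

Use robocopy, which comes with Windows, needs no admin rights and skips files already copied. Copy to the USB drive tonight, then finish the server copy from your own computer. Keep the XML files, database and folder structure, since the software may need them all. Ask the facility today whether the database needs its own export, and whether the PC sleeps or logs out overnight.

- Check that the drive is NTFS and in a USB 3 port, then close the imaging software.
- In Command Prompt, substituting your paths, run `robocopy "D:\YourFolder" "E:\Mitophagy" /E /R:2 /W:5 /NP /LOG+:E:\copy.log`.
- Allow roughly 8 to 20 hours. If necessary, stop it with Ctrl+C at nine and rerun it that evening.
- Check for zero failures in the final summary, and matching file counts and bytes in Properties (Size, not Size on disk).
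- Robocopy doesn't verify contents, so in PowerShell run `Get-ChildItem "D:\YourFolder" -Recurse -File | Get-FileHash | Export-Csv E:\source.csv`. Allow another night, then hash the copy at your desk and compare the Hash columns with Compare-Object.

Robocopy from the USB drive into your existing server folder to fill the gaps, and check those hashes too. Open one copied plate in your analysis software before Friday, and if you have fewer than three nights, ask for an extension now.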